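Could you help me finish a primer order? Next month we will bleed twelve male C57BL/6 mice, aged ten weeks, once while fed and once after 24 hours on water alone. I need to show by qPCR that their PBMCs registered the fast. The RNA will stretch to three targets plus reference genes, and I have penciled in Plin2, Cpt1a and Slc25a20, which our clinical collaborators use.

Change your three targets to Srebf1, Insig1 and Scd1, and expect each to go down. They track the SREBP-1 pathway, which quiets as insulin drops. Your collaborators' PPARα targets suit human cells, but in mouse PBMCs Plin2 declines and the other two show no clear gain, making a sound fast look unsuccessful.

Compare each mouse with its own fully fed sample, and look for 2^(−ΔΔCt) below one across the group. Experience elsewhere is mixed, so confirm those directions in a few animals before committing all twelve.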